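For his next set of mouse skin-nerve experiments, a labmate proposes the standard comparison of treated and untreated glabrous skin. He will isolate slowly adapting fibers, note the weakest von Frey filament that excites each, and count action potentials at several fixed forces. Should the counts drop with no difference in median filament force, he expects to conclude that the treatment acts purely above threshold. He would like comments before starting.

That conclusion would present an unanswered question as a negative finding. Treatments can suppress firing in these preparations with filament medians unchanged, yet widely spaced forces can give matching medians for unequal thresholds. Support for this comes from measurement logic and only modest experimental evidence.

He should keep the spike counts and add a continuous, feedback-controlled ramp (flat 0.8 mm tip, 0–100 mN, 10 seconds), scoring the force at the first action potential. He should reserve "purely above threshold" for fiber classes whose confidence interval for the ramp difference excludes a meaningful change.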